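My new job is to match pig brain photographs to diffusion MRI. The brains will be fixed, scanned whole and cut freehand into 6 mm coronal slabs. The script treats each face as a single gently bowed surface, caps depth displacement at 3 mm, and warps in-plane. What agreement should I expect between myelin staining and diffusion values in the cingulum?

I notice that the script settles the cut's geometry without testing it. A fit can hide a false premise by shifting its other estimates. I remember that the forensic program MaSTR, given one DNA contributor too many, returns a score favouring non-contributors, probably because they get extra chances to match.

My warp could likewise manufacture a match at the wrong depth. I would then pair stained cingulum with neighbouring voxels, probably weakening the correlation, and blame the diffusion measure.

In humans, one knife pass can land at two MRI depths, apparently because the hemispheres shear lengthwise while the fissure gapes or narrows. For pigs this is only my suspicion, so I'll test it on the first brain. I'll fit once per 3D hemisphere mask, finish each fit with joint depth and in-plane optimization at about 32 points, and blend. I'll also loosen the cap, since human displacements reach about 6.5 mm. If the original geometry is wrong, midline landmarks withheld from fitting should align better.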